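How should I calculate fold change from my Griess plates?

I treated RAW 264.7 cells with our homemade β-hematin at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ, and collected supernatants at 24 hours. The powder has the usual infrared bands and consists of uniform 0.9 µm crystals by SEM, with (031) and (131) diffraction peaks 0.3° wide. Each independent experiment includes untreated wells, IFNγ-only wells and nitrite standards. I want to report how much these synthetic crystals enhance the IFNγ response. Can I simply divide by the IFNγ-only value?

Yes, that ratio is the right one.

It becomes misleading when loosely controlled synthesis yields aggregates of crystallites around 0.1 µm across. These are more stimulatory per microgram, so in a mouse macrophage line you might get a roughly threefold boost where parasite-sized crystals would give twofold. Infrared bands cannot distinguish the two materials. Your uniform 0.9 µm crystals and narrow diffraction peaks show that you have the parasite-sized material, so go ahead with the ordinary analysis.

1. Subtract the medium blank from your standards and samples. As with any dark particle, the readings should come from supernatants free of suspended pigment.
2. Fit absorbance against concentration for the nitrite standards, and convert each sample to µM. Confirm that the samples you will use in the ratio fall within the standard range.
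3. Average the technical replicates for each condition within each experiment.
4. At each dose, calculate fold change = nitrite with crystals plus IFNγ ÷ nitrite with IFNγ alone. Take both values from the same experiment.
5. Compare the crystal-only wells with the untreated wells. Crystals alone should not raise nitrite, and showing this supports your description of the effect as an enhancement of the IFNγ response.
6. Plot the ratios at 5, 25 and 50 µg/ml, with a mean and confidence interval across independent experiments. Give the absolute nitrite concentrations too, so that readers can see the denominator.

Put the crystal dimensions and peak widths in your methods. You have no reason to remake the batch or adjust the numbers for surface area.

Describe the result as the effect of synthetic crystals, as you intend to. Natural pigment carries bound lipids and can be more stimulatory than acid-precipitated material, so a claim about it would need a direct comparison at equal heme doses. The question you asked is answered by the plates you already have.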